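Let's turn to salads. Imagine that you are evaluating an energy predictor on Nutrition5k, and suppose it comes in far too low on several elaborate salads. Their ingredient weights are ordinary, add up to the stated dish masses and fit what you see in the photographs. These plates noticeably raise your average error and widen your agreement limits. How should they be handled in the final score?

Now, large underestimates on this benchmark can come from the labels. Fewer than one test dish in a hundred has a grossly exaggerated weight, which feeds into the nutrient totals. The model predicts a normal serving, the reference describes an enormous one, and the limits for mass, energy and fat end up as much as ten times too wide. That is why we audit the records and correct gross errors before judging accuracy.

But what would justify a correction? You need evidence independent of the prediction, such as an impossible weight, a sum that fails or a photograph that contradicts the record. Look again at our salads. The weights are reasonable, the sums work and the pictures agree. All you have is a large residual, and difficult dishes produce those too.

Complex salads are hard for this model, and your score ought to show it. Taking them out would make the model seem more accurate than it is. So leave their labels alone, keep every one of them, and calculate the error and limits in the ordinary way.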